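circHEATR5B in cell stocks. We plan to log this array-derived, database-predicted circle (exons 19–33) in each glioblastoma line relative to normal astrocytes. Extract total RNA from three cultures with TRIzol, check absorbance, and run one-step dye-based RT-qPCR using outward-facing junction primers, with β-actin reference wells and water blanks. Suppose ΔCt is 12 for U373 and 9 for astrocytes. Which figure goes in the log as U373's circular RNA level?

Let's start with the arithmetic. We subtract the astrocyte ΔCt of 9 from the U373 value of 12 and get a ΔΔCt of 3. With near-doubling each cycle, that is one eighth as much junction signal relative to β-actin.

Now we ask what else could give that signal, since the circle is only predicted. Outward-facing primers won't amplify the ordinary message or normal genomic DNA. A genomic duplication would usually leave long introns between the primer sites, and TRIzol removes most DNA anyway. Linear RNA from a duplication or trans-splicing could carry the junction, as could a template-switching product, but these would have to supply much of the signal to change our reading. They are generally uncommon beside back-splicing, and nothing here points to them.

We also have a dye that reports any product, including primer dimers. If actin comes up at roughly cycle 15 to 18, our U373 target appears around 27 to 30, usually ahead of dimers. Clean water blanks and a single melt peak would make that concern small. Sequencing the product and testing RNase R resistance once would formally establish its identity, but we have no particular reason to expect a different ratio.

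So we log U373 as 0.125 relative to astrocytes set at 1, or about eightfold lower, labelled as circHEATR5B junction RT-qPCR normalised to β-actin.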